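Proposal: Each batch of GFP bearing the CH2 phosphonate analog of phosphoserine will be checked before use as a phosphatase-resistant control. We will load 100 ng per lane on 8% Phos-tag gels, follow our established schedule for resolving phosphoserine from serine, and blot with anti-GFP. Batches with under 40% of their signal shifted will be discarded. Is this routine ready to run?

Review: Not until one borrowed setting has been checked. The schedule was established for a natural modification and is being applied to its imitation. Chemical likeness doesn't guarantee like behaviour in a separation, and any signal that spreads into the background goes uncounted. Since the imitation supplies the numerator of your pass mark, such a loss would make good batches fail.

For reasons not understood, GFP with this analog can migrate much more slowly than both the phosphoserine and serine proteins, despite a pKa that suggests weaker binding. Its shift is clear before they have parted, and by the time they have, its band can be diffuse. The spacing isn't established for every site, so determine yours.

Run all three forms as standards, first trying 25 mA for about 100–120 minutes. Write into the routine the shortest time that leaves the analog band tight and well separated, accepting one shared band for the other two. Blot the full resolving gel, include protein from a culture without analog, and apply your threshold to upper / (upper + lower).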